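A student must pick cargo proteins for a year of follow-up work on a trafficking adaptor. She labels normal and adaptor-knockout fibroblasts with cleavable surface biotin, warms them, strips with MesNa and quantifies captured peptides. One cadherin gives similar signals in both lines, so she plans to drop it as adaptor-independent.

**Why might dropping it be wrong?**

Biotin left on surface cadherin could dominate both signals and conceal different uptake.

**What should she do first?**

She should measure each line's uptake against its own never-warmed, stripped control. Residuals are inconsistent across laboratories, so published values cannot substitute.

**What if the background matters?**

She should mask cold, intact cells with free streptavidin after stripping and quenching, wash away the excess before lysis, and subtract identically handled controls peptide by peptide. Masking has little independent support, so she must confirm that only surface staining disappears.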